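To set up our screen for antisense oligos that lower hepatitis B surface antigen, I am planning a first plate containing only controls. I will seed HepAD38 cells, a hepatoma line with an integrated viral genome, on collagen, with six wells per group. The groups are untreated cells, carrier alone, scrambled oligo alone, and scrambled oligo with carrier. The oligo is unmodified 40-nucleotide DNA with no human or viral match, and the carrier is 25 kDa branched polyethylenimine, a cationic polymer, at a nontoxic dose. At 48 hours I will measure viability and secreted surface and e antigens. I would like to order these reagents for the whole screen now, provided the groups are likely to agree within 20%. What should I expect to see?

A 40-nucleotide oligo raises the possibility of sequence-independent suppression, because nucleic acid polymers of that length can block surface antigen release. That activity depends on a phosphorothioate backbone, however. Our unmodified DNA lacks it, enters cells poorly and is degraded by serum nucleases, so oligo alone should resemble untreated cells. Innate sensing of delivered DNA is also unlikely to matter much, since HepG2-derived cells respond weakly to DNA and a short single strand is a poor trigger.

The carrier is harder to dismiss. Free polyethylenimine binds serum proteins and cell surfaces, whereas adding DNA makes particles that settle onto cells and concentrate polymer and protected oligo in endosomes. Neither single-component group reproduces that exposure. Surface antigen leaves as a lipoprotein particle and e antigen as a soluble protein, so altered trafficking or binding to cationic complexes could lower one or both while viability stays normal. A nontoxic dose therefore does not guarantee a neutral baseline, and every candidate in the screen would share that effect.

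Noise is less troubling. If wells vary by 10%, six per group give a standard error near 6% for a difference, so a 20% gap would rarely arise by chance. That assumes adequate signal, which for e antigen in this line depends on prior tetracycline withdrawal. The plate should therefore tell us whether the complexes have an effect of their own, and it takes only 48 hours of treatment to find out.

We should expect untreated cells, oligo alone and probably carrier alone to agree within 20%. The risk is that scrambled oligo with carrier lowers antigen despite normal viability. We cannot be sure that it will, but it is plausible enough that we should buy only pilot quantities and place the full order after reading this plate. If that group alone falls by more than 20%, we should change the carrier before screening.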